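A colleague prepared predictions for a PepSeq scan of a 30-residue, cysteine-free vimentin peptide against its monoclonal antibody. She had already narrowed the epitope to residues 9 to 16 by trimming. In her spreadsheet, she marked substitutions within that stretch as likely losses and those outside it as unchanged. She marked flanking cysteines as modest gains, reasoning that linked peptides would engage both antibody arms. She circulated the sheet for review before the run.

The main correction is to reverse the cysteine predictions. Bivalent capture sounds reasonable, but the default in this assay is lower enrichment wherever a lone cysteine is introduced. Even the variant at residue 29 should be marked as a likely loss. Disulfide formation might explain this behaviour, although that is untested, and the supporting evidence covers few antibodies.

The entries marked unchanged also need revising. They should say that the direction is unpredictable and that large shifts are possible. No other amino acid has a consistent flanking effect, yet individual variants can land far above or below the parent.

After the triplicate run, she should collect the variants at residues 1 to 8 and 17 to 30, group them by replacement, and express each mean Z relative to wild type. The cysteine median will give the penalty, and the other groups will show the variation due to context. She should reserve critical-position calls for sites where most replacements abolish binding, since a cysteine loss alone does not establish a contact.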